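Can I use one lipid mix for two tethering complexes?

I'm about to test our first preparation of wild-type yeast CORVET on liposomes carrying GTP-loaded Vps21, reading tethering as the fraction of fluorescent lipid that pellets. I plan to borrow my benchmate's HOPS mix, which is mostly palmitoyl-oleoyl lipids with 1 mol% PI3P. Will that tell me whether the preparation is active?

Best answer: Not reliably. CORVET is much more selective than HOPS, and active protein can look dead on that mix. It needs both high PI3P and suitable surrounding lipids, so extra PI3P won't rescue a palmitoyl-oleoyl background.

Use 10 mol% PI3P with, also in mol%, 37.6 PC, 18 PE, 4.4 PS and 2 PA (all four dilinoleoyl), 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol and 1 fluorescent PE. Count only pelleting above both buffer-only and Vps21-free controls. Make these liposomes before you pass judgement on the preparation.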